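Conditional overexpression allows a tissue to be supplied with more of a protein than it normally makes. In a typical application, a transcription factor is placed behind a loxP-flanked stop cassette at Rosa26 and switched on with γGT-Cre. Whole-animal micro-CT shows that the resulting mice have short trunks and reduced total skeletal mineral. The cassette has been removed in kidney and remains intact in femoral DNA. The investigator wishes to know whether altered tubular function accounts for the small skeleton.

It is customary to let one limb bone certify the whole skeleton, but the spine develops from different embryonic tissues, and γGT-Cre can recombine there without a detectable signal in long bone. Removal of a stop cassette is as permanent as a knockout. Transient embryonic activity could therefore leave spinal cells making the transcription factor for life.

Amplify across the cassette in vertebrae, spinal cord and tail vertebrae from several animals, with ear as a control for germline recombination. Reopen all the scans and record wedged or fused vertebrae by genotype, and examine newborns for curled tails. Then segment limbs and spine separately. Although CT avoids projection artefacts, malformed vertebrae still affect trunk length and total mineral.

Where the spine has recombined, neither measure establishes a renal effect. Better support comes from changes in unrecombined limbs, matching mineral and hormone disturbances, and reproduction with an independent tubule driver.

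Spinal activity is sparsely documented, and its link to deformity is inferred. Staining embryos and adults for the transgene product will show which cells are involved in a particular cross.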